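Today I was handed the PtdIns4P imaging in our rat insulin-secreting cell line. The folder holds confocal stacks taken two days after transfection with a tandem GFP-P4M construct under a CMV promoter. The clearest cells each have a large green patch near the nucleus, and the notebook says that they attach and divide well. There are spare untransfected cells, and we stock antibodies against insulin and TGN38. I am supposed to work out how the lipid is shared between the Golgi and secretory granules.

Most people would start by outlining the patch in the brightest cells and calling it Golgi. I shouldn't, because a tight binder can build what it labels. In Toxoplasma, abundant P4M produces a Golgi-like clump of undersized vesicles full of granule cargo, probably by tying up PtdIns4P. Those parasites still grow normally, so the notebook's reassurance settles nothing. I don't know whether beta cells respond that way, but a tandem domain should raise the risk.

My most important comparison is insulin staining with and without the probe. I'll hide the green channel and score granules as dispersed, clustered or absent in untransfected cells, probe-expressing cells and cells carrying non-binding P4M K568A. A diffuse mutant signal would only show that the patch depends on lipid binding, so I need its insulin channel too.

For mapping, I'll try a single weak binder such as GOLPH3, group cells by total fluorescence and keep the range where insulin looks undisturbed. TGN38 will identify the trans-Golgi. I can report the pools visible in those cells, but I won't treat their brightness as lipid shares.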